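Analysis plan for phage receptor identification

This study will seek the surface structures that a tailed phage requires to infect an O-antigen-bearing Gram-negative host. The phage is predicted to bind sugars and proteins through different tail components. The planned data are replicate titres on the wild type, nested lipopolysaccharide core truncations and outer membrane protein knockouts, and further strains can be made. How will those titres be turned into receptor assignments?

Efficiency of plating will be calculated as mutant titre divided by wild-type titre. A sensitive truncation will not establish that a sugar is dispensable, because it also lacks O-antigen. That loss opens a bypass through a porin for Gifsy-1 on Salmonella, and could do something similar here.

The primary test will therefore be a side-branch deletion in the smooth parent, if the core permits one, with complementation and a silver stain confirming O-antigen. Truncations will also be compared with an added complete-core rough control. Adsorption will be calculated for all strains as one minus the ratio of free phage to a cell-free control. Proteins will be deleted in both smooth and rough backgrounds.

Resistance of the rough control will direct work toward O-antigen. Resistance of the branch mutant despite sensitive truncations will direct mapping to smooth cells. If all strains plaque but truncations adsorb poorly, other core sugars will be tested by lipopolysaccharide competition on smooth cells. If plating and adsorption are both normal, we will assign proteins from wild-type-background knockouts and report main-chain dependence as undetermined.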